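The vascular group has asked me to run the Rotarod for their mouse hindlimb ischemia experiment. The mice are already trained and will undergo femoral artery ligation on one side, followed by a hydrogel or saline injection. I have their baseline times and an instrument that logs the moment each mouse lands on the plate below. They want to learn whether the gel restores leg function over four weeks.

That plate will trip whether a mouse loses its footing or simply hops down. Counting a hop as 0 s would make a capable mouse look disabled, adding noise and pulling the groups together. Rats with thoracic cord injuries can refuse often despite training. I don't know the rate in these mice, so I'll count it in a pilot.

What matters most is a yes-or-no record of effort beside every time, with its meaning agreed before surgery. The front legs are unaffected, so I'll require a forepaw hold and a visible struggle to keep position. I am borrowing an unvalidated criterion, and I'll test it by having two people score films without knowing the injections.

A mouse that makes the effort keeps its time, even if that is zero. One that doesn't gets a break and two further chances. I'll also examine it, because an ischemic leg can hurt, and check that it can hold a cage lid. If it never tries, I'll mark a refusal and enter no time.

The main comparison will average trials with effort. Since the sorest mice may be the ones quitting, I'll also show weekly refusals for gel and saline, recalculate with those trials as zeros, and say whether the conclusions agree.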